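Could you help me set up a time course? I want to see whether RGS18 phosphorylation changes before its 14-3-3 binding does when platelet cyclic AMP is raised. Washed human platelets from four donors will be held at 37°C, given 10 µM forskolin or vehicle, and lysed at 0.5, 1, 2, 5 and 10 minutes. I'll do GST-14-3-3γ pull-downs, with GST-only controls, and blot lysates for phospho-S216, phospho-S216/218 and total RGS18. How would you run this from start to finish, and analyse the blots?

Consider what the platelets experience before time zero. Prostacyclin used during washing raises cyclic AMP, while chilling and rough pipetting activate them. Either could shift your baseline, but gentle handling and a rest allow recovery. After lysis, phosphatases could keep working throughout the pull-down and blur the order of events, so each sample needs an immediate stop. Forskolin does bypass receptors, but your question is about raised cyclic AMP, so that matters only if you extend the timings to prostacyclin signalling.

I'd run it as planned. Collect blood into ACD, wash at room temperature, and resuspend at roughly 5 × 10⁸ per mL in HEPES-Tyrode's without prostaglandins. Rest for 30 to 60 minutes at 37°C. Take a zero sample, then stagger forskolin or matched DMSO additions to separate aliquots. Stop each with ice-cold 2× NP-40 buffer containing EDTA and protease and phosphatase inhibitors, including calyculin A. Clear briefly in the cold and boil some as input. Split the rest between equal amounts of GST-14-3-3γ and GST beads, rotate for an hour at 4°C, wash three times and elute in sample buffer. Blot pull-downs for RGS18 and inputs with your three antibodies, adding phospho-VASP to confirm the response.

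Keep each donor's series together on a gel, within the linear range. Divide phospho-signals by total RGS18, and GST-subtracted binding by input, then compare with time-matched vehicle. Estimate half-maximal times and compare them within donors. A consistent lead supports phosphorylation changing before 14-3-3 binding capacity. If both change within one sampling interval, the order is unresolved and needs closer time points.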